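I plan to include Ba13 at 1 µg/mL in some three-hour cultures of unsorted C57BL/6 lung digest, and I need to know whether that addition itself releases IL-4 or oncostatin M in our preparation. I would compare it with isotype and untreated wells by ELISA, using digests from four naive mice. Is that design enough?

Yes. Ba13 misleads when it is used to judge whether a lung digest can respond at all, because this dose can leave cytokines at baseline in cells that respond to MAR-1. Your question concerns Ba13 itself, and since its effect differs between labs, your own preparation is the place to check.

Plate one million cells per well, apply your three conditions and harvest at 3 hours. Compare Ba13 with isotype within each mouse. If they match, conclude that this dose triggers no detectable release under your conditions. Run it as designed.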